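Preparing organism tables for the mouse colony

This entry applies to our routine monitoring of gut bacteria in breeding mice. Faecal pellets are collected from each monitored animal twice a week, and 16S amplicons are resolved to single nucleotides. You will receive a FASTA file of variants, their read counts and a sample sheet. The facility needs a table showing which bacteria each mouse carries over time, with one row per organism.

The common shortcut is to pool variants whose ratio is constant apart from random noise and to split those whose ratio is autocorrelated. It can err both ways. Interdependent species may keep a constant ratio, and copies within a genome may show a wandering one when coexisting strains carry them in different proportions. Step 3 matters most, because it can overturn either call.

1. List strongly correlated pairs within each mouse. Inspect counts and proportions, since depth and normalization can each produce correlation.
2. Classify both sequences against a curated reference, preferably for mouse gut, and compute their identity. This exposes distant pairs and tells you which genomes to fetch.
3. Run local BLAST with both sequences against whole genomes of both taxa and close relatives. Save each variant's best full-length hit in every genome. Single representative 16S sequences cannot show variation among copies.
4. Pool a tightly covarying pair when both match exactly at separate loci of one genome, because that shows one cell can carry both. If the ratio wanders, note that several strains may contribute.
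5. Retain two rows when each variant matches its own taxon well and the other's genomes badly, even with a perfectly steady ratio. Measure a bad match against the divergence among those genomes' own copies, usually about 1% or less. The tracking could reflect interaction or common habitat.
6. Mark similar variants unresolved when no genome has both, and supply both versions of the table. Drafts often collapse rRNA copies, and our strains may be unsequenced.
7. Audit every pooled pair. Its read ratio should resemble the genomic copy ratio, and a sample rich in only one variant casts doubt on it.

Where genomes are scarce, taxonomy still separates distant pairs, but pooling is provisional. These rules have had little validation, and a reference cannot prove what our strains carry, so sequence colony isolates for critical decisions.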